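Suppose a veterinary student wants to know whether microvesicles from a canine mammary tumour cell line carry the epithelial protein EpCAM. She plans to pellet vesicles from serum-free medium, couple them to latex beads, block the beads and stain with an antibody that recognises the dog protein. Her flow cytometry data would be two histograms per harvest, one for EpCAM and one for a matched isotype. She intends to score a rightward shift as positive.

**1. What must she add before a shift can mean EpCAM?**

Above all, she needs vesicles from at least two canine cell types verified to lack EpCAM. Human leukocyte particles often stain above isotype for absent antigens, and she should anticipate and check for similar behaviour in dog material. One negative source is too few, as the same antibody can spare one and stain another.

She should grow, pellet and couple all preparations alike, then stain equal amounts with the same antibody concentration. The run also needs the isotype, antibody alone and an established positive, such as CD41 on human platelet particles.

**2. Can she keep her order of coupling and then staining?**

That depends on how each antibody behaves on blocked beads carrying no vesicles. Glycine plus 5% bovine serum albumin can keep such beads clean in small-vesicle work, but blocking does not always succeed. If they are clean, her order is reasonable. If they remain fluorescent, she can try reversing it:

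- Mix 15 µg of vesicle protein (60 µg for the platelet control) in 100 µl PBS with 10 µl of titrated antibody, and leave for 15 minutes.
- Wash for one hour at 20,000 × g and 4°C, then resuspend in 1 ml PBS.
- Add 1 µl of 4 µm aldehyde sulfate beads and mix gently overnight at 4°C.
- Wash for 10 minutes at 300 × g.

The negatives and antibody-only sample get identical handling, because false staining also occurs in this order.

**3. How should she act on the controls?**

If antibody alone gives signal after the spin, she should consider carried-over aggregates and examine her wash. If that tube and the negative vesicles are clean, the wash can stay. If either negative preparation stains, the brighter one sets the level to beat. She should conclude that EpCAM is present only when tumour vesicles surpass all negatives harvest after harvest, and otherwise report no specific staining.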